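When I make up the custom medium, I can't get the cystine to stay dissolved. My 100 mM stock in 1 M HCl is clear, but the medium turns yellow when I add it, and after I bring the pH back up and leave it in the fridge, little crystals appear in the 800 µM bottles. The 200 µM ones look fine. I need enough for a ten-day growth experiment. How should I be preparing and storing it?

Add the cystine fresh at each feed. It dissolves to only about 0.5 mM in neutral water, and less when cold, so your 800 µM bottles are probably supersaturated. The yellow is just phenol red responding to acid.

- Refrigerate the medium without cystine and keep the acid stock separately.
- Warm the day's medium to 37 °C and add 80 µL of stock per 10 mL while swirling.
- Neutralise with about 80 µL of 1 M NaOH, filter, and check the pH after CO2 equilibration. Match acid and base across conditions.

Feed every day or two, and discard the crystallised bottles, since filtering leaves an unknown concentration. Incubate a cell-free well for 48 hours first. If crystals appear, feed daily or drop to 400 to 600 µM.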